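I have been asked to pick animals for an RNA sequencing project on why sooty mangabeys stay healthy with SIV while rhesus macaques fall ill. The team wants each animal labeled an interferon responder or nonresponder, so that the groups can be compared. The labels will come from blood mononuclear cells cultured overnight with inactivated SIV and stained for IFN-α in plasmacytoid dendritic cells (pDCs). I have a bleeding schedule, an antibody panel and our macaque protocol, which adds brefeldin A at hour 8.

Everything downstream rests on these labels, and the stain only sees cytokine held inside the cell. Both species induce IFN-α strongly by 2 hours, but mangabey expression then fades while macaque expression stays elevated. With a block at hour 8, I could label a mangabey a nonresponder because it had already finished secreting. We would then search the sequences for a defect that isn't there. I need the block at 2 hours.

1. I will isolate and stimulate cells immediately, with matched handling times, since a few hours' wait may sharply weaken mangabey pDCs.
2. I will preincubate 4 million cells/mL with 1 ng/mL IL-3 for 30 minutes.
3. I will add inactivated virus at 3 µg/mL, alongside unstimulated and microvesicle negative controls and a 10 µM CL097 positive control.
4. Two hours later, every culture will get brefeldin A at 10 µg/mL.
5. I will harvest at 18 hours and score the IFN-α-positive percentage of live, lineage-negative, HLA-DR-positive, CD11c-negative, CD123-positive cells.

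Background should be under 2%, and CL097 should turn about half the pDCs positive. With virus I expect about two thirds in macaques and two fifths in mangabeys, varying widely by animal and strain.

The evidence on block timing and processing delay is thin, so I will check before calling anyone a nonresponder. I will compare blocks at 2, 4 and 8 hours on one draw, and hold back some blood to test the delay. I will also measure IFN-α mRNA without brefeldin A at 2, 4, 8 and 18 hours, dividing reference-normalized expression in stimulated cells by that in unstimulated cells. Strong early mRNA with weak staining sends me back to the block time first. Blocking before 2 hours is unvalidated.

The team will get response size and duration separately, because overnight staining mixes them.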